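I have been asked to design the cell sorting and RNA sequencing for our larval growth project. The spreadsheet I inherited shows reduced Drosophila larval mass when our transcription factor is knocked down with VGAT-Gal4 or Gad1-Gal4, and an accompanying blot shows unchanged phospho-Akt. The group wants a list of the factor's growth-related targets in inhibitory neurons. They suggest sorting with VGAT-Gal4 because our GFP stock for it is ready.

I need to know which cells matter before sorting any. These drivers label different, only partly GABA-positive larval populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). If those fourteen neurons cause its phenotype, bulk sequencing could bury the relevant targets. Unchanged phospho-Akt doesn't clear them. I'll test Ilp2-Gal4 knockdown, then repeat VGAT-Gal4 knockdown with and without Ilp2-LexA and LexAop-Gal80, confirming GFP loss in IPCs and weighing each sex against matched controls. Full rescue would favour sorting IPCs, partial rescue several populations, and no rescue the remaining cells.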